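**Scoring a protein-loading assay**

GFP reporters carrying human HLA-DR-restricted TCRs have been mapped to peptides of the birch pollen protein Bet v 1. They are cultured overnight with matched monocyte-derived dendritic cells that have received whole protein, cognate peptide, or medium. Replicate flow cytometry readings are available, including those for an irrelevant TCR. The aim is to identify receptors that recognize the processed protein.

A hasty verdict that the medium wells conceal recognition of this antigen would wrongly discredit a sound control. That problem arises when presenters make the target themselves, as with ubiquitous self proteins, and it calls for blocking HLA on unloaded cells and trying monocytes. Bet v 1 is a plant protein that human cells do not express.

Proceed with the ordinary comparison. Divide the GFP-positive percentage with protein by that with medium, set the cutoff from replicates and the irrelevant TCR, and confirm that peptide activates each reporter. A clear rise supports natural processing.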